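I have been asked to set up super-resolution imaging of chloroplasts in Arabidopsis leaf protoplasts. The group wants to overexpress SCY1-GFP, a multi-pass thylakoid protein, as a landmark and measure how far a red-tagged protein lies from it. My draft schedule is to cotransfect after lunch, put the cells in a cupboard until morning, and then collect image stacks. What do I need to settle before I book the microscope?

My landmark has to be on the thylakoids, and after a night in the cupboard it won't be. In these cells, overexpressed SCY1-GFP enters chloroplasts in darkness but stalls in the stroma. Finer optics would only give me a sharper picture of that pool. Insertion may need energy from light, or the excess protein may swamp the targeting machinery in darkness, but I can fix the schedule without knowing which.

I need 12 hours under growth chamber lights, in 1 ml of W5 solution, during the donor plants' day. That brings this fusion into nearly complete overlap with chlorophyll. No best intensity is established, so I'll record ours.

I can't assume that the red protein behaves the same way, so I'll split the transfection into lit and dark wells at one temperature. I'll also prepare stromal SSU-GFP and envelope TIC20-mCherry references, and spectrally unmix GFP from chlorophyll.

Since I want morning sessions, I'll raise the donors on a reversed cycle of 12 hours dark and 12 hours light, and measure distances in cells illuminated overnight.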